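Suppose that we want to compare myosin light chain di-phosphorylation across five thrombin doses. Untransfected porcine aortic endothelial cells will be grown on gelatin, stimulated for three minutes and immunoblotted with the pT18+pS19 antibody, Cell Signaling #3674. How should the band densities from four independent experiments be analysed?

A single probe defines the quantity being measured, which can mislead if the sample contains forms absent from the material used to validate it. With this antibody, that happens in cells expressing the S19A mutant. Light chain phosphorylated only at T18 gives a band, probably because binding depends mainly on that phosphate, and is mistaken for the di-phosphorylated form.

These cells, however, are untransfected. Their singly phosphorylated light chain mostly carries pS19, and in such native lysates the antibody recognises only the di-phosphorylated form. The band can be read as labelled.

Measure densities within the linear range, divide each by total light chain, and express it relative to a common reference sample on the same blot. Plot these values against dose, treating each independent experiment as one replicate.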